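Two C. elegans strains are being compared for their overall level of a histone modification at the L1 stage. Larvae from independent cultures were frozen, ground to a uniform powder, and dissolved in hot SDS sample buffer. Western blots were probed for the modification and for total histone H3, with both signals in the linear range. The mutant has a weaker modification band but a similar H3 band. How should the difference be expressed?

An antibody signal is approximately proportional to the amount of target multiplied by its accessibility. In larvae opened with pronase for staining, accessibility can vary because strains digest at different rates. That is why such tubes are stopped individually when fragments and single cells begin to increase.

These larvae, however, were ground and dissolved. The antibodies meet extracted protein on a membrane, with no cuticle in their way, so ordinary loading normalization applies.

Let n be the amount of H3 in a lane and f the fraction modified. After background subtraction, the modification band is M = a × n × f and the total H3 band is H = b × n, where a and b are detection constants shared across the blot.

Dividing removes loading: R = M/H = (a/b) × f.

Dividing again removes the constants: R(mutant)/R(wild type) = f(mutant)/f(wild type).

Calculate this fold change for each replicate pair on the same blot. Average the logarithms, calculate a confidence interval, and transform back. A ratio reliably below one indicates that less of the mutant's H3 carries the modification.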